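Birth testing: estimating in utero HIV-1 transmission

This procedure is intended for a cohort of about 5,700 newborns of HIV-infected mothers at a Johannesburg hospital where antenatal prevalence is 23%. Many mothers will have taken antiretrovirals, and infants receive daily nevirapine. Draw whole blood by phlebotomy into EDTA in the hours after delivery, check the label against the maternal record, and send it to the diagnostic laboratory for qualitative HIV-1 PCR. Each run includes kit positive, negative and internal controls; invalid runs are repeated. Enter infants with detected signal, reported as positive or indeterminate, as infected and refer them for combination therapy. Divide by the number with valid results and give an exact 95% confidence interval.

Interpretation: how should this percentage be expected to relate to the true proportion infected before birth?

Suppose every run passes, yet some babies entered as infected later prove uninfected. The step to look at is where any detected signal becomes a diagnosis. Kit controls show that the run worked, but they cannot reveal sporadic nonspecific amplification or carryover into one infant's tube. A weak signal can also be real, and a single test cannot tell you which it is.

This matters because true infection will be rare. The 23% is maternal prevalence, and all your infants are already exposed. With widespread maternal treatment, I would expect roughly 1 to 2% to be infected before birth. As an illustration, 1.4% gives 80 infected infants. A false signal in only 0.2 to 0.3% of the remainder adds 11 to 17, raising the estimate to about 1.6 to 1.7%. Such rates are plausible when indeterminates count, and the excess is comparable to your confidence interval's half-width of about 0.3 percentage points. The exact interval does not allow for this bias.

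Antiretrovirals could push the other way by suppressing virus below detection, and very recent infections may be missed. To cancel that excess, however, the assay would have to miss roughly 15 to 20% of prenatal infections. That is possible but seems less likely, since whole blood contains proviral DNA that persists under treatment, and a few hours of infant nevirapine will change little.

I would expect your percentage to overestimate in utero transmission, roughly by a tenth to a quarter, with the false cases concentrated among indeterminates. Record those as unresolved, and promptly retest every infant with a signal on a fresh specimen. Start treatment for clear positives while confirmation is pending, and arrange urgent specialist review for indeterminates. Keep following discordant cases, because drugs can suppress the repeat result. Report confirmed infections as your main estimate, with a range including unresolved cases.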